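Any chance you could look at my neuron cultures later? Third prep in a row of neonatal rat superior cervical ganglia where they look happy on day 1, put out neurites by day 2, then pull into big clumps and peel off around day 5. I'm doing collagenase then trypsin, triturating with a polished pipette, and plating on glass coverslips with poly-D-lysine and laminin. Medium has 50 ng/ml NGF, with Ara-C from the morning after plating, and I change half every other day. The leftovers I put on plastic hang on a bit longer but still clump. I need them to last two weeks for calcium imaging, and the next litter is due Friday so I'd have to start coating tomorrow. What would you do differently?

I can't look in person, but my best bet is failing attachment, so I'd change the coating first. Growing neurites pull the cell bodies together and lift off a weak substrate, which fits plastic holding longer. Surviving non-neuronal cells and rough feeding are the next suspects.

1. Clean the glass tomorrow. Soak coverslips in 1 M HCl at 50 to 60°C for at least four hours, rinse thoroughly, sterilize in ethanol and dry. Plasma cleaning is quicker if available.

2. Coat overnight with fresh poly-D-lysine at 0.1 to 0.5 mg/ml in borate buffer, pH 8.5. Wash three times with water, then add 10 µg/ml laminin for at least two hours at 37°C. Thaw laminin cold and never let that layer dry.

3. Coat some coverslips differently as insurance. Try 0.1% polyethyleneimine in borate, very well rinsed, under laminin for a stronger grip, and thin rat tail collagen, a traditional substrate for long-term sympathetic cultures.

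4. Plate more sparsely, around 5,000 neurons per 12 mm coverslip, with some at half that. Dense networks tend to come off as a sheet.

5. Check for flat cells on days 3 and 4. If they're multiplying around the clumps, use fresh Ara-C at 2 to 5 µM. Preplating on uncoated plastic for 30 to 60 minutes also removes some fibroblasts. If you see only taut neurite bundles over bare glass, blame adhesion.

6. Feed slowly down the wall with warm medium every three days, keeping the cells submerged. Your NGF is fine, and adding 1 to 2 µg/ml laminin to feeds can help.

By day 5 to 7 you should know which coating wins. I'd also plate some in coated polymer-bottom imaging dishes, checking UV compatibility if you use Fura-2. You can load dye and image in place, avoiding the coverslip transfer that can tear off a two-week-old network.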